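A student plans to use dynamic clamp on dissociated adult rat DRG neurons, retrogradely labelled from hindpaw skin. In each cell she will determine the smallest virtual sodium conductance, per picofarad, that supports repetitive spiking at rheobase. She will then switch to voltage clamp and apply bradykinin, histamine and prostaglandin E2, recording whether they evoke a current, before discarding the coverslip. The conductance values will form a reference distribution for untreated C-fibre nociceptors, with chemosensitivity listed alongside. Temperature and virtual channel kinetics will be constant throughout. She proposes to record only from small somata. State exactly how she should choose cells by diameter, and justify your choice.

What does diameter need to do here? It needs to enrich for C-fibre neurons, since dissociation removes any chance of measuring conduction velocity. In adult rat, most somata below about 30 micrometres have unmyelinated axons. Above that, myelinated neurons become increasingly common.

Could the test chemicals spoil an untreated reference? Bradykinin and prostaglandin E2 sensitise nociceptors, so later cells on an exposed coverslip would be suspect. But she measures conductance first and then discards the coverslip. Every value therefore comes from an unexposed cell. Temperature and virtual kinetics are fixed, so I can dismiss those too.

Does size itself distort the measurement? Bigger cells generally need more total conductance, but dividing by capacitance accounts for most of that. Remaining differences in native channel density belong in her distribution. Could the tracer alter the cells? Injection causes some local injury, but I expect a small effect after normal recovery, and it gives me no reason to move the cutoff.

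Would a tighter limit be safer? Stopping at 20 or 25 micrometres would exclude a few more A-delta cells. It would also lose many real C nociceptors and tilt the mix of subtypes. Should she require a chemical response instead? No, because many nociceptors show no direct current to these agents. Some small cells will be thermoreceptors or low-threshold mechanoreceptors, and no diameter rule removes them.

I am fairly confident that she can go ahead with the usual criterion. She should take healthy, tracer-positive neurons with a diameter of 30 micrometres or less. She should measure this before patching, as the mean of the longest axis and its perpendicular on a calibrated image. She should accept eligible cells as she meets them, across that whole range, and describe them as putative C-fibre nociceptors.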